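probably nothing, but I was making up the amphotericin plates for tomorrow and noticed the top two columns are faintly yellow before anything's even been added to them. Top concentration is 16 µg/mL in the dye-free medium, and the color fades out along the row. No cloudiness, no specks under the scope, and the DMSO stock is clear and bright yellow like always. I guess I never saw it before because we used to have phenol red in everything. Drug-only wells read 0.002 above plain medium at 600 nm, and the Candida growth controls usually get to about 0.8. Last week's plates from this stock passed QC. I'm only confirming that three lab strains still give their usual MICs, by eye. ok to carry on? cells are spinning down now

Yes, carry on. Amphotericin B is yellow, and a faint tint at 8 to 16 µg/mL that fades along the dilution series is just what you'd expect in dye-free medium. The phenol red would have hidden it before.

The clear stock and lack of specks give no reason to suspect precipitation or contamination, and the stock passed QC last week. The drug absorbs mainly in the near UV and violet, so it contributes essentially nothing at 600 nm. Your 0.002 is reader noise next to growth of 0.8.

Resuspend the cells and set up your inoculum as usual, and keep the plates out of the light, since amphotericin is light sensitive. When you read them, take the MIC as the lowest concentration with no visible growth. A clear yellow well counts as no growth, and your drug-only wells make a handy comparison.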